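Dear student,

Staining a mouse brain for a receptor's RNA is meant to show where a conditional deletion has worked. Yet a region can stain almost normally, and support normal behaviour, while many of its neurons lack receptor currents. Positive cells probably mask their neighbours, and may suffice for the tasks. Whenever a remnant can produce the whole result, much can disappear unnoticed. Now to your project.

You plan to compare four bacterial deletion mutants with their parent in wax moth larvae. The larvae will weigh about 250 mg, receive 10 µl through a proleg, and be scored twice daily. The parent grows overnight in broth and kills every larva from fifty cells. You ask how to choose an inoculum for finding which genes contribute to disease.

Death, too, may need only a remnant of normal capacity. A mutant's remaining virulence corresponds to the working neurons, and the dead larva to the completed task. At fifty cells, a weakened strain might still overwhelm its host on schedule, and you would dismiss a gene that matters. The neuroscientist can record from single cells, but your remedy is to make the task harder.

In flies, even a few dozen bacteria can conceal attenuation that appears at a third of the dose. For larvae that is a suspicion, so dilute the parent in threefold steps until some survive. Compare all strains at the dose killing 90–95%, and at three times that, plating the inocula to confirm that they match. Keep watching for late deaths, and compare each mutant with the concurrent parent by log-rank test. Even if one mutant fails spectacularly at the higher dose, call none of the others dispensable before seeing them at the lower.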